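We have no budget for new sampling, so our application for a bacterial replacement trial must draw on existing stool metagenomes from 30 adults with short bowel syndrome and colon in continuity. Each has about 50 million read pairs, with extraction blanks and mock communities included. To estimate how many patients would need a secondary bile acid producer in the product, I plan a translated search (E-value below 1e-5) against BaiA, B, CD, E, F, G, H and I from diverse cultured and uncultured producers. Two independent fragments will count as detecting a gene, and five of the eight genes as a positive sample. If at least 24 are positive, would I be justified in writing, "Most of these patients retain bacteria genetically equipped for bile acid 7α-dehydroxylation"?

If most patients retain 7α-dehydroxylating bacteria, the search should find them. A producer contributing 0.01% of 50 million read pairs supplies 5,000 pairs, or about two per 1.5 kb gene in a 3.5 Mb genome. Rarer producers could be missed, but that would not undermine 24 positives. The blanks address contamination, and "genetically equipped" makes no claim about expression.

The remaining question is whether a sample without producers could also pass. Most Bai proteins belong to widespread families. BaiA is a short-chain dehydrogenase, BaiB a CoA ligase, BaiCD and BaiH are related flavin oxidoreductases, BaiF is a CoA transferase, and BaiG is a major facilitator transporter. An E-value below 1e-5 supports homology without establishing shared function. With only Bai proteins in the database, a read from a relative with another function has no better match available and is counted as Bai.

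Those families cover six of the eight genes, so a sample could pass without the more distinctive BaiE or BaiI. Requiring two fragments offers little protection, since an organism at 10% abundance supplies about 2,000 per gene. Requiring five genes also helps little, because the hits can come from unrelated loci and species. Lactobacilli and enterobacteria, which often dominate in short bowel syndrome, carry members of these families. The mock communities would expose the problem only if they contained such relatives, lacked producers and underwent the same search.

Thus 24 or even 30 positives could appear whether producers were retained or lost, and the application could seriously underestimate how many patients need one in the product.

The sentence would not be justified by this rule. The existing reads should instead be searched competitively against Bai proteins and their non-Bai relatives, with gene-specific thresholds calibrated on simulated producer and non-producer reads. A positive call should also require baiE alongside other bai genes at compatible coverage from a plausible producer lineage. The application should report that count, describing the remainder as having no producer detected at this depth.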